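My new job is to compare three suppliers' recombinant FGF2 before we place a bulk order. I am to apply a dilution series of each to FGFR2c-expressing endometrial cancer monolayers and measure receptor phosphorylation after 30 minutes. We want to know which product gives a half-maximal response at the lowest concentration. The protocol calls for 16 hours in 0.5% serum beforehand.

Does that overnight step cost me anything? I remember that starvation lowers endogenous FGF2 and basal receptor phosphorylation in one endometrial line of this kind. That matters when someone is asking whether cells activate themselves, because a likely loop can vanish while the positive control looks fine. It also varies from lab to lab, with some FGF loops elsewhere carrying on without serum. For that question, I would check ligand and phosphorylation in both 10% serum and starved cultures.

But the FGF2 I am measuring comes out of a vial. The response to added ligand survives starvation, and a lower baseline gives me more room to see it. Full serum could leave phosphorylation so high that all three curves look flat, whatever is driving that baseline.

I'll give every well 5 µg/mL heparin sulphate during treatment, include wells without ligand, and use 300 nM infigratinib controls to establish which signal depends on FGFR activity. I'm starving the whole plate as written and ranking the products from their curves.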